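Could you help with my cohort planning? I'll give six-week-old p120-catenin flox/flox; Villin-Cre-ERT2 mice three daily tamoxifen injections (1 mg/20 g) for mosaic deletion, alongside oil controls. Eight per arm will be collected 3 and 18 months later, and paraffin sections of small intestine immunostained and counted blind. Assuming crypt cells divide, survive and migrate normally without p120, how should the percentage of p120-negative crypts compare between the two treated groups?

Villus cells are shed within days, so the first concern is whether a brief deletion lasts. Villin-Cre-ERT2 also recombines in crypt stem cells, whose descendants inherit the deletion. Neutral competition makes most mixed crypts wholly positive or wholly negative by three months. A crypt starting with one fifth deleted stem cells has roughly a one-in-five chance of becoming entirely negative, so losses and takeovers balance. Neutral crypt fission and fusion also preserve the expected fraction.

Tamoxifen itself can transiently stress crypt cells, and oil can prolong its release, but both effects should end well before the first collection and apply equally to both cohorts. Any continuing, tamoxifen-independent recombination is probably small and would appear in the oil controls.

Processing could introduce a difference, because prolonged fixation or fifteen months of storage as cut sections can weaken staining. It would have to erase junctional staining to create false negatives, which neighbouring positive crypts would expose. Matched fixation and freshly cut sections make this minor.

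Under the stated assumption, the percentage of p120-negative crypts should be about the same at 3 and 18 months, at a level set by initial stem-cell recombination, with oil controls near zero.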